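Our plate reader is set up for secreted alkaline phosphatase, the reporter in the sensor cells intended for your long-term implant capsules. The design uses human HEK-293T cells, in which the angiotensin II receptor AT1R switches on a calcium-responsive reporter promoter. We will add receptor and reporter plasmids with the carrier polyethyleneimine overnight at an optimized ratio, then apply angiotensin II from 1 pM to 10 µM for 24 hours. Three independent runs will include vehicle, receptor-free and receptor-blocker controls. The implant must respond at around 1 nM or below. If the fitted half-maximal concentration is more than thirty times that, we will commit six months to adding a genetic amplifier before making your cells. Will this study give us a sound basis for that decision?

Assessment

Your decision rests on an absolute threshold of 30 nM, so anything that shifts the curve sideways matters. AT1R binds angiotensin II at around a nanomolar, which means a much higher midpoint could reflect either a weak circuit or the conditions of the test.

The phosphatase is unlikely to mislead you. It accumulates over 24 hours, but with readings in the linear range, that mainly changes the height of the curve. Endogenous phosphatase and calcium responses unrelated to AT1R are covered by your controls.

Polyethyleneimine is more troubling. Besides carrying DNA, this polycation perturbs membranes, damages endosomes and stresses mitochondria, all of which participate in receptor trafficking or calcium handling. You would be measuring calcium signaling just after that exposure. Transient delivery also leaves cells with very uneven, often enormous plasmid loads, which can raise background and dilute limiting transcription factors across many promoters. If more receptors must then be occupied to activate the reporter, the midpoint rises. A long-term implant will need stably integrated cells, free of those conditions. Optimizing the ratio does not establish equivalent sensitivity, and three runs would reproduce any bias while the controls behaved perfectly.

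Angiotensin II is also a substrate for cellular and serum peptidases. Loss during incubation would make the true dose lower than the nominal one, again favoring an amplifier, although early signaling should soften that effect. Finally, a midpoint is not a detection limit. A simple curve centered on 30 nM still gives about three percent of its maximum at 1 nM.

As it stands, the study is not a sound basis for committing six months. I am fairly confident that transiently transfected cells could understate your final sensitivity, though I cannot say by how much. Spend several weeks making stable cells with the existing circuit, and repeat the titration on a few recovered clones, checking that the peptide persists. Build the amplifier only if those cells also give inadequate output at 1 nM.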